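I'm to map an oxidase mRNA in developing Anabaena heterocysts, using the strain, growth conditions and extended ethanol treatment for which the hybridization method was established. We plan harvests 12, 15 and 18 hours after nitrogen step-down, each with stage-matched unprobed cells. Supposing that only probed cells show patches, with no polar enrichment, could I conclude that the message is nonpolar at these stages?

Pigment fluorescence is the usual worry, but it would appear in unprobed cells too.

What makes me pause is probing something while it builds a coat, since covered targets can go uncounted. Gut debris possibly does this to curli fibres, protecting them from the acid needed to reveal their blot band. Heterocysts drop out at 24 hours, probably sealed by the fresh envelope, before mature ones label again at 48.

That problem needs cells old enough to have entered the gap, though. Under these conditions labeling is reliable until about 20 hours, and my last harvest is at 18. I can run the schedule unchanged and report a patchy, nonpolar distribution in developing heterocysts.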